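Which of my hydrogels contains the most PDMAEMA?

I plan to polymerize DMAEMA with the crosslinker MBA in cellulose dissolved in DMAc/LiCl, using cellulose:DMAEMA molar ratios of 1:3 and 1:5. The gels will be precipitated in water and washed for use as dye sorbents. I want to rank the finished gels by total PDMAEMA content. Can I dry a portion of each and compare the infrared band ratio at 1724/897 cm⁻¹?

Best answer: Yes. That reading misleads when it is taken as grafting, because at these feeds separate microgel particles supply most of the PDMAEMA signal, even after washing. Someone assessing attachment would need to dilute fivefold with DMAc/LiCl, centrifuge and filter before adding water.

You are asking about total content, however, and particles count towards that just as any grafts do. Removing them would discard polymer you want to measure. Precipitate directly, wash and dry all the gels alike, and rank them by their 1724/897 cm⁻¹ ratios.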